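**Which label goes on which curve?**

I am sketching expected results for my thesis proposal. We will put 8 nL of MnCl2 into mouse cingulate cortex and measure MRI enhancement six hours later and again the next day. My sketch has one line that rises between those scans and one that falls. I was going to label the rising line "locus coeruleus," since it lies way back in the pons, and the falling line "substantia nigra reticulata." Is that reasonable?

Those labels would reverse the likely result, so swap them. Divide the route to the pons, roughly 8 mm, by a transport speed near 5 mm/h, and the journey takes less than two hours. Your lines therefore show whether delivery keeps up with removal.

The cortical deposit largely disappears overnight, so the directly supplied locus coeruleus should dim. The nigra, although closer, should brighten further, possibly through manganese passed on by the heavily labeled striatum. Evidence for this is thin, so check both directions and the deposit's fading in your own mice.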